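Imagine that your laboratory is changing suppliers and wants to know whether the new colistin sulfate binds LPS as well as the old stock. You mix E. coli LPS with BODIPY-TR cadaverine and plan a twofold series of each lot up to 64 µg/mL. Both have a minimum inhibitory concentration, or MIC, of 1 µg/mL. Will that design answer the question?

Both bottles contain colistin, and that settles the range. With singly charged, long-tailed amines, going beyond about twice the MIC can lower fluorescence, probably because mixed micelles with LPS quench the freed dye. Colistin does not show that decline, which suits its role as the reference.

So go ahead and titrate to the plateau. Subtract the fluorescence of LPS plus probe, divide by the increase that an excess of the old stock produces, and fit both complete curves. Then compare their midpoints and plateaus, allowing for replicate error.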